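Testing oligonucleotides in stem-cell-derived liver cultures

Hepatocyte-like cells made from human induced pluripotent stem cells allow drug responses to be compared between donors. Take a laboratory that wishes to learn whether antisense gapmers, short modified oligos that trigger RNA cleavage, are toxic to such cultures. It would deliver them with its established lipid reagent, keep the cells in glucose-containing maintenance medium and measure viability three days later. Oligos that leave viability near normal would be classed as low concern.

First establish that the medium lets toxicity show. In Huh-7 hepatoma cells dosed by calcium-enhanced uptake, one locked nucleic acid gapmer, hepatotoxic in mice when liver-targeted, causes markedly less death in glucose than in galactose. Lipid-transfected hepatocyte-like cells might respond differently, but the same effect here would put harmful oligos in the low-concern class.

Split one plate between glucose medium and an otherwise matched glucose-free medium containing 10 mM galactose. In each half, include untreated cells, a known hepatotoxic gapmer and a single-stranded gapmer that animals tolerate, using the usual transfection dose. Measure viability at 72 hours. Subtract cell-free blanks, then express each signal as a fraction of untreated cells fed the same sugar.

Untreated and tolerated wells must stay healthy, so adjust the medium or dose if they do not. If the toxic control spares both halves, confirm delivery and extend the exposure. Move the screen to galactose if the two controls lie further apart there, and otherwise keep the maintenance medium.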